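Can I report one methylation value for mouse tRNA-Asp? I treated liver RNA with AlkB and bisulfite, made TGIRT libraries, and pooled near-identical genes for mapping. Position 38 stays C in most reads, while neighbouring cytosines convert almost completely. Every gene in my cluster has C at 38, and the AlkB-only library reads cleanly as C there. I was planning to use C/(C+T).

Yes, use C/(C+T). Pooling can create false retention when some expressed members encode U at the queried position, because a modified uridine such as acp3U survives AlkB and is often read as C after TGIRT. All your genes encode C38, so there are no U-encoding transcripts to supply those reads, and there is no dilution to correct either. Position 38 is an established m5C site, and the converted neighbours indicate that the chemistry worked. Report the ratio as the cluster's m5C level, along with coverage and your conversion background.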